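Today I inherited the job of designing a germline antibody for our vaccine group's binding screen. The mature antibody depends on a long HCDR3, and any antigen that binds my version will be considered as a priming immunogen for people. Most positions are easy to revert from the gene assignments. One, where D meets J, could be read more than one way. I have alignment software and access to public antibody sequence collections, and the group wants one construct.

What is this construct supposed to represent? It stands for the B cells that future vaccinees already have. My instinct is to refine the alignment, but that only tells me about one recombination in one person. Everyone else trims and fills their own junctions, so the usual residue might match neither the D gene nor the mature antibody. Leaving it mature could also make our screen too easy.

So I need very deep repertoires from several unexposed people. I will write a pattern from the reverted D motif to the anchored, J-encoded loop end, keeping the spacing and leaving my doubtful position open. Mutated D sites can take their germline or mature forms, and the V-D side can be anything. I will try our loop length first and broaden it if hits are few.

Then I will tally all twenty residues, giving each clonotype one vote per donor, and divide by total matches. The most frequent goes in, even if it costs us binders. It should stay ahead whichever donor I drop, and I will flag thin counts or a near tie.

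This is not proven to improve priming, so our hits should eventually face a range of natural junctions.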